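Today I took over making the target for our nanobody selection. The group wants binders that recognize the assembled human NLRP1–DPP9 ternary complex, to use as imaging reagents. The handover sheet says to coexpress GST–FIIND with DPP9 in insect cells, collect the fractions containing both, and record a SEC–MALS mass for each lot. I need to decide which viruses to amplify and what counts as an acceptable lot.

This recipe could leave us selecting against plain DPP9. Self-cleaved FIIND keeps hold of its UPA, so the extra copy is largely missing. FIIND alone copurifies convincingly, yet binds too weakly to survive SEC–MALS.

I need a third virus expressing SUMO–UPA, fused exactly at residue 1213 so that processing yields the native terminus. At 0.5–1 mg/ml, I will require a separately fitted leading peak around 250–265 kDa, since 190–200 means empty dimer. Not every lab sees the same behavior, so I will also test a lot made without SUMO–UPA.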